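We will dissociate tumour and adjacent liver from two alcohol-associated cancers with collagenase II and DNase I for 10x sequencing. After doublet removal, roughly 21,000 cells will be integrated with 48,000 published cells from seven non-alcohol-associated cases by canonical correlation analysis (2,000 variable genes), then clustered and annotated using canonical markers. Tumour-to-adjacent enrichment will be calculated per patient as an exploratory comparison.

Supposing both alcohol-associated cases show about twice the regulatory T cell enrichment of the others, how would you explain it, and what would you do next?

Let's write down our measure: the regulatory T cell fraction in tumour divided by that in the same patient's adjacent liver. Could integration double it? Canonical correlation analysis can shift cluster boundaries, but a proportional labelling bias shared by both tissues cancels. We would need a twofold tissue-specific error in both patients, which is unlikely for cells checked against FOXP3, IL2RA and CTLA4 in uncorrected counts.

Aetiology also coincides with laboratory. Pairing cancels uniform recovery differences, though not digestion or sorting effects that differ between tumour and fibrotic liver. Expressing regulatory cells as a fraction of T cells should remove much of that.

Then we look at the denominator. If an adjacent sample holds only ten regulatory cells, counting error is roughly 30%, so the twofold figure is approximate.

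We would read this as a plausible difference in these two patients, with greater tumour recruitment or retention of regulatory cells as the working explanation and alcohol as an unproven contributor. Next we would check whether the tumour fraction is higher or the adjacent fraction lower, then count CD4-positive, FOXP3-positive cells in paired sections from independent cases of both aetiologies, matched for stage and fibrosis. That tests the finding without dissociation or integration.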